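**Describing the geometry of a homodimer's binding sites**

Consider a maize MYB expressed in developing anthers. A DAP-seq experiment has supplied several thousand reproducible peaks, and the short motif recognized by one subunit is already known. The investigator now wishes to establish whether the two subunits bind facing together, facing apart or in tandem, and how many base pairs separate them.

Learn each tight dimeric site as one long motif, leaving both halves free to differ from the monomer. Because a few thousand peaks undersample long motifs, use high-throughput SELEX with long random inserts and the complete protein. Construct matrices from enriched seeds and their single-mismatch neighbors, keeping several per arrangement where needed.

This freedom matters because, at gaps near 0–1 bp, one subunit may adopt different base preferences. Counting paired consensus copies measures well-separated sites adequately, yet can report the predominant dimer as absent.

Each altered half must then be tested. Scan at p = 0.00001 and calculate enrichment as peak hits divided by shuffled-peak hits. Replace that half's informative bases in the matrix and repeat. A severalfold fall supports its contribution, while a slight fall suggests that the normal half may suffice. Seek further support from improved precision–recall on bound and unbound windows, and from a gel shift against a single-site probe.

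Report validated altered sites alongside enriched conventional pairs. Evidence for drastic alteration is narrow, and close paralogs can differ, so examine each protein individually.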